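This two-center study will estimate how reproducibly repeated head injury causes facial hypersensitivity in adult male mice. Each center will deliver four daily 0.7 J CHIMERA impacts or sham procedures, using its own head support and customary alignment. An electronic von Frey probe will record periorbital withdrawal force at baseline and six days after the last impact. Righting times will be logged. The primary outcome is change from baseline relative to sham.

Most analysts would pool the centers once settings and righting delays agreed. However, hits about 5 mm forward of bregma can delay righting equally while producing little allodynia, so pooling could average a real effect with almost none. Both centers will therefore ink the piston, adjust alignment until it contacts bregma, and record every mark. We will fit change = center + group, coding group as sham, bregma or anterior, with bregma versus sham as the primary contrast. Because the placement evidence is slim, each center will first pilot both positions against sham at equal energy.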